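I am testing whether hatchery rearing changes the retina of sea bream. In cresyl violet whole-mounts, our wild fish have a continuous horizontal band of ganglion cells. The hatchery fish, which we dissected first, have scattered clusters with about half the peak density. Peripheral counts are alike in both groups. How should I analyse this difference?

Clusters like these can arise when thick vitreous stays attached along the meridian and blocks the stain. The densest cells go uncounted while the periphery looks normal, which could account for your entire twofold difference.

Before running statistics, compare central and peripheral staining on every slide, with group labels hidden. True gaps hold dark, widely spaced cells, whereas washed-out areas are missing data. Replace any retina with a faint band, clearing the vitreous fully without scraping the cells. Test for a rearing effect only among clean, evenly stained mounts.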